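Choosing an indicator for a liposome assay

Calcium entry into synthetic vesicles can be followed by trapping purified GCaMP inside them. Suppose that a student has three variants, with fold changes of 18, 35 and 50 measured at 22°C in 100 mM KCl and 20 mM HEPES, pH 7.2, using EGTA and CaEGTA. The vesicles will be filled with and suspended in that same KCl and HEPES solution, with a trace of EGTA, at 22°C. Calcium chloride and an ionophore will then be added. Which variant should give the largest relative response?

A calibration predicts performance when it reproduces the sensor's working environment. For GCaMPs destined for cells, simple buffers can fail this test, because cytosolic magnesium can increase calcium-free fluorescence severalfold, to an extent that varies between mutants. Such sensors must be compared with magnesium present.

These vesicles, however, contain the calibration solution itself, and no magnesium enters at any stage. The existing measurements therefore apply, and the variant with the 50-fold change is the right first choice.

The student proceeds in the ordinary way. With R = Fsaturated/Fcalcium-free and an initially calcium-free interior, maximum ΔF/F₀ is R − 1, giving ceilings of 17, 34 and 49. A calcium titration in the same buffer establishes whether the chosen sensor's Kd suits the expected internal concentrations. Its saturated brightness should also be checked, because vesicles trap little protein and scatter light. Finally, the student loads the vesicles, removes external protein, subtracts a sensor-free vesicle blank, and determines the maximum with ionophore and excess calcium. Entry rates should be taken well below that plateau.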